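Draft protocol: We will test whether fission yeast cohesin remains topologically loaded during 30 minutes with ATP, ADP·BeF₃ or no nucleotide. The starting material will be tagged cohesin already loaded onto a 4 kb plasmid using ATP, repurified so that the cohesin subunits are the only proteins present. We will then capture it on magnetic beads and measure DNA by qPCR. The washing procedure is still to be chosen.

Comments: Retention will stand for loading while hydrolysis is blocked, which raises the question of whether an unfinished state could score as a finished one. In loading reactions it does. Cohesin and its loader enclose DNA before ring entry, mimicking loading in both cold salt and linearization tests, and an hour in high salt at 32°C is used to remove that intermediate.

However, the loader forms one wall of that enclosure, and your material contains none. The intermediate cannot assemble, so ordinary cold washing will serve.

1. Stop in cold 750 mM NaCl and capture at 4°C.
2. Wash cold, once with 750 mM and three times with 500 mM NaCl.
3. Rinse in about 100 mM NaCl, elute, and report DNA as a fraction of input.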